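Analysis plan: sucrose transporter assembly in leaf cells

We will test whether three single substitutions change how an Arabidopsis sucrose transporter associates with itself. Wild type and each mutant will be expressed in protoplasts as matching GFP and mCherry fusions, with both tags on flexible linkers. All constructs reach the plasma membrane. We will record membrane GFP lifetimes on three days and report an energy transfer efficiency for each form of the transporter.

On each day, every transporter will also be expressed with GFP alone, giving eight transfections plus a non-interacting membrane control. Efficiency will be E = 1 − τDA/τD, where τDA and τD are that same variant's amplitude-weighted lifetimes with and without mCherry, recorded identically.

Wild-type GFP cannot simply serve for all four. Even in a correctly localized protein, a distant substitution can shift the unquenched lifetime as much as transfer does. An upward shift hides association, and a downward shift exaggerates it. Since the frequency of such shifts is unknown, we will compare the four baselines first.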